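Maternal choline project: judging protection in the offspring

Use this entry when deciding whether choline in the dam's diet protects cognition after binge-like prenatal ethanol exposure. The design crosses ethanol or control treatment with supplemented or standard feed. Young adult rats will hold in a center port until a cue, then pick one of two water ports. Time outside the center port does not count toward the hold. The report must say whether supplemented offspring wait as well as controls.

Heavily exposed rats in this task pull out and return before the cue more often than controls, especially during long holds, while premature reward-port entries do not clearly increase. Entries alone could therefore leave choline with no apparent deficit to prevent.

1. Register hold breaks and premature entries as separate main outcomes. Entries stay because they can expose sex differences that breaks miss.
2. Count a break for each pre-cue exit and return without a reward-port entry, so that the measures remain distinct.
3. Express both per trial, dropping correction trials because they depend on the preceding error.
4. Set one outlier rule and any hold-length split, such as 4 s, before unblinding, so that neither measure is favored.
5. Confirm the ethanol effect on standard feed, then estimate the ethanol-by-choline interaction with litter as a random effect. Protection requires evidence that the gap shrinks.
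6. Describe any benefit as fewer hold breaks, since steadier posture might explain it as readily as better impulse control.

Base the verdict on waiting on both outcomes, and assess choice accuracy separately.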